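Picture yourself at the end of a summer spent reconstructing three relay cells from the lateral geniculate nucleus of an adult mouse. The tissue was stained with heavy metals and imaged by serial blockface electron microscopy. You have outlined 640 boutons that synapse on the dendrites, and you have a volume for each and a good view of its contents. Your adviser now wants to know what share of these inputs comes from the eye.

You will be tempted to count the big boutons with pale mitochondria. But interneuron dendrites make terminals, called F2 boutons, that are about as big and can have pale or ambiguous mitochondria too. Your count would be only putatively retinal, and possibly inflated.

So use pallor to pick candidates. Take every pale or ambiguous bouton, however small, and search its entire surface. Does it receive a synapse as well as make one? Then it is F2. Follow the others back to their parents. A dendrite with presynaptic sites means an interneuron, while an axon with consistently pale mitochondria supports a retinal source. Anything cut off or unclear stays unresolved.

If R candidates pass and U are unresolved, report a putative retinal share of R/640 to (R+U)/640. Repeat the calculation within each branch order and dendrite type, since the error should matter most where triads occur.

Findings differ between laboratories, so this may not hold in your tissue. Check by scoring confirmed interneuron terminals blind, and state how many pale boutons turned out to be F2.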